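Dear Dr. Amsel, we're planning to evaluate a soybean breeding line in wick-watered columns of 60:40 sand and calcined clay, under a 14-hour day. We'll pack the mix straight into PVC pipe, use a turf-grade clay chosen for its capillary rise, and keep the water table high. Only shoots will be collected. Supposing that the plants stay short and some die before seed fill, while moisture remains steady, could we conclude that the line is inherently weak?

Thanks for asking before you sow. Your argument would work by elimination: the water was adequate, so the fault must lie in the plant. That holds only if water is the sole way in which the setup can affect growth. An instrument reports the property that it measures, and equipment can pass that test while doing damage by another route.

You have two such possibilities. Soybean in unlined PVC columns like yours has grown stunted, with shallow roots, and the cause hasn't been identified. Separately, a calcined clay mix can carry water perfectly well and yet produce necrotic leaf spots and early death, while another supports healthy plants. I can't tell which kind you have. Short or dying plants would therefore not establish weakness, and you could end up dropping a sound line.

Sleeve each rooting pipe with polyethylene tubing before filling it. The sleeve is needed for shoot studies as much as for root recovery. Leave it open underneath so that the mix meets the mesh and can draw water. Then grow a dependable cultivar all the way to maturity in lined columns of your exact clay. If it develops spots or dies early, try another product. Bring in the breeding line once that cultivar finishes healthy.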